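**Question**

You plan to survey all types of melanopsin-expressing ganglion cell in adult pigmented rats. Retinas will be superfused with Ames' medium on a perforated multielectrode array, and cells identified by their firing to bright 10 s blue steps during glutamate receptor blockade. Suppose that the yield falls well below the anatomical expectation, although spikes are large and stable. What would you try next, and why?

**Model answer**

The method detects a property through a consequence that need not follow from it. Such methods undercount, because real positives can stop short of that consequence. Virologists meet this when counting mild Newcastle disease vaccine vectors by damage to cultured cells: infected cultures that look nearly healthy are scored as uninfected.

Here a melanopsin current is the infection, and spiking in synaptic isolation is the visible damage. Small currents probably influence ongoing firing without being able to start it. In mice, blockade with 10 s steps can reveal only about a third of putative melanopsin cells, probably chiefly M1. Findings differ among laboratories, and in rats this remains a suspicion, but the survey could wrongly portray weaker types as absent.

I would take fresh retinas and, before any drugs, interleave ten steps each of melanopsin-high and melanopsin-low light. Both spectra must saturate rods and be matched for the rat's two cone opsins. A unit would pass if the high spectrum raised late firing without similarly raising onset firing. Widespread onset differences would send me back to the calibration.

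I would then run blockade and accept cells passing either test, since in mice the two sets can barely overlap. If the suspicion is right, spectral-only units should bring the total nearer the anatomical count.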